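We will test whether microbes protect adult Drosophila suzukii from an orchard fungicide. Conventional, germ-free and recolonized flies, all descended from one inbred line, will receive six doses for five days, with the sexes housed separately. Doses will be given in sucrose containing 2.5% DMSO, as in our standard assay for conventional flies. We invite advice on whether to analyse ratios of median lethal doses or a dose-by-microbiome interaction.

Genetic differences between groups would be a reviewer's first objection, but the shared inbred line answers it. My concern is that a chemical's effect in one biological setting is assumed to hold in a much barer one.

Removing an organism's usual surroundings often leaves it easier to kill. The detergent SDS, used unheated, strongly inactivates free hantavirus but can leave infected cells infectious, possibly because the cell material shields the virus.

Here the exposed party is the germ-free fly, and the chemical is the solvent. Any solvent deaths would be charged to the fungicide, so either analysis could report microbial protection against it where none exists.

In D. melanogaster, 2.5% DMSO by itself can kill germ-free adults while sparing conventional ones. The cause is unknown, and for D. suzukii this is only a suspicion. However, a solvent-free control added to the main run could not rescue spoiled curves, so I recommend designing around 0.25% for everyone. Confirm that the 400× stocks dissolve, then compare vehicle with solvent-free sucrose for five days in each sex and microbial condition. Include the recolonized flies, since returning bacteria need not return tolerance. Survival should match within each pair, and the solvent should be reduced if it does not. Only then fit the interaction, measuring each group against its own vehicle control.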